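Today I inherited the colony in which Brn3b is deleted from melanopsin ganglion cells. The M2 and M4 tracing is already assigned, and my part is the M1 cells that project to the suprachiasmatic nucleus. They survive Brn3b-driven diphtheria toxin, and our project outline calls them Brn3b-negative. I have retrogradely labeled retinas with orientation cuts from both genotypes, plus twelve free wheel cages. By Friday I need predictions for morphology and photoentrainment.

All that survival tells me is that these cells escaped killing. They could still make enough Brn3b to depend on it. I'll start with fluorescent in situ hybridization, taking mean intensity minus background for each labeled control cell and checking specificity in knockouts.

Brn3b, soma size and arbor size all fall from M4 through M2 to M1. If my cells have transcript, I predict smaller somas and smaller, simpler arbors, because normal M1 size is no lower limit. I'll compare matched retinal regions, look for larger shifts where expression is higher, verify identity by stratification and markers, and count cells to check for loss.

The mice will probably still entrain, so I need to measure how well. I'll record three weeks under a 12:12 cycle at 100 lux and analyze the final eight days. I expect a lower chi-square periodogram peak, a higher ratio of light-phase to total counts, and earlier, more scattered onsets, with similar period and total activity.

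The evidence is modest, so this cohort is my pilot for magnitude. Attributing effects specifically to these cells would take projection-restricted deletion.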